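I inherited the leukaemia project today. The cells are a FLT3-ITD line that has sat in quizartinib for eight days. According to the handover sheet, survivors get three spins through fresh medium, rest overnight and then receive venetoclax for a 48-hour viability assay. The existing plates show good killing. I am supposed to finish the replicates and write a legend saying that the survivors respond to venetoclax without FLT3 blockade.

My legend would make a claim about FLT3, yet all I know is what went into the medium. If the kinase stays off after those spins, these plates really tested venetoclax plus FLT3 inhibition. More replicates would repeat the ambiguity.

So I need phospho-FLT3 over total FLT3 from matching vehicle wells, above all at dosing and readout. I will sample days 0, 1, 3, 7 and 15, then scale the ratios as (washed − maintained on drug)/(parental − maintained on drug). Phospho-ERK would be easier, but another pathway could bring it back. I have no direct evidence of carryover in these cells, and the blot will tell me.

I cannot just rest them for a month, because they may stop being tolerant. At the earliest recovery I will run venetoclax with and without quizartinib, take baseline counts and retest tolerance. Parental, on-drug and freshly spun cells will go alongside. If sensitivity disappears with tolerance, I cannot separate the explanations.

Meanwhile, my legend will say "sensitive in quizartinib-free medium one day after washing; FLT3 may have remained suppressed."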